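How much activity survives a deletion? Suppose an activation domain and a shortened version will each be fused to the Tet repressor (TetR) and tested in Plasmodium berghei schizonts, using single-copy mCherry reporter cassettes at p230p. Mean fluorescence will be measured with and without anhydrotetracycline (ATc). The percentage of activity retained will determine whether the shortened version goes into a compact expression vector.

Write the full fusion's untreated signal as F = T + (F − T), where T is untreated TetR alone. In these parasites, T can rival a repressible fusion's entire signal. ATc releases the whole protein, so subtracting treated readings does not isolate F − T, and an inert deletion can appear partly active.

Measure T in a matched single-copy TetR-only line. Provided F significantly exceeds T, the shortened fusion, with untreated signal S, retains 100 × (S − T)/(F − T) percent of the added output. Use that percentage for the vector decision, accepting the short version only if S significantly exceeds T.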